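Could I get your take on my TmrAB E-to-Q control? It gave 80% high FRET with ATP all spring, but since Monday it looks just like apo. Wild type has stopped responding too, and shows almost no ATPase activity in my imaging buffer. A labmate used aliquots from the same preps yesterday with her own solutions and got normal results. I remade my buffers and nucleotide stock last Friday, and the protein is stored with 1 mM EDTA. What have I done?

You've most likely left the magnesium out on Friday or made a bad ATP stock. Your labmate's result clears the protein, and losing both closure and hydrolysis points to a lack of usable Mg-ATP.

1. Magnesium may be missing or too low. Any EDTA carried over with the protein removes it roughly one for one, which matters most if you dilute very little. Add 5 mM magnesium chloride from a trusted stock to a failing reaction, and recovery gives you the answer.

2. The ATP may be too dilute, degraded or actually ADP. This becomes the favourite if magnesium doesn't help, especially as ATP alone can support some closure. Check the bottle and your arithmetic, then measure absorbance at 259 nm (15.4 per mM per cm), remembering that ADP reads the same.

3. The pH may be off. Unneutralised disodium ATP is acidic enough to overwhelm a weak buffer, so test the complete imaging mix and remake the stock at pH 7 if needed.

One wild-type ATPase run should separate these. Test your buffer and hers, each with your ATP and hers, plus a fifth reaction with your solutions and extra magnesium. If the fault follows your buffer and magnesium doesn't rescue it, remake it from her stocks.

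Confirm that E-to-Q is back near 80% high FRET, and repeat anything that used Friday's solutions.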